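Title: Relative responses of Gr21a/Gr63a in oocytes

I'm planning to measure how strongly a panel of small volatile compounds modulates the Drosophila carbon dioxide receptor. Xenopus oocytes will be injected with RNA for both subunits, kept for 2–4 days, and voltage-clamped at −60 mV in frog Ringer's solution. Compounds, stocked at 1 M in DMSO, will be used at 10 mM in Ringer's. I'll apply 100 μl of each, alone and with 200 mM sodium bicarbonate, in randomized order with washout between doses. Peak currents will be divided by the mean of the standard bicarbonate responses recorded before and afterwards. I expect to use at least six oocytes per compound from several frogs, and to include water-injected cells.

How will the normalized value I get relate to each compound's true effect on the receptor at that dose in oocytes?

Dividing by bicarbonate responses from the same oocyte cancels differences in expression, while averaging the bracketing standards corrects gradual rundown. The remaining question is whether test and standard differ in anything besides the compound.

A 100 μl application will be diluted in the chamber, perhaps severalfold. This would matter for an absolute potency, but every application shares the same delivery, so the comparison holds for the dose as applied.

The test solutions also contain 1% DMSO before dilution. That is usually well tolerated by oocytes and is unlikely to rival substantial modulation. Adding it to the standard removes the difference, and water-injected cells will reveal endogenous currents caused by the compounds or the concentrated salt.

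Finally, any appreciably acidic or basic compound could shift pH and the carbon dioxide–bicarbonate balance. Neutral volatiles will not, so only those particular solutions need their pH matched.

The normalized value should therefore be a fair measure of each compound's relative effect at the applied dose, after allowing for control currents. With bicarbonate, values below one indicate inhibition and values above one indicate enhancement or an added response. For a compound alone, the value gives its response as a fraction of the standard. The 10 mM should be reported as the applied concentration.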